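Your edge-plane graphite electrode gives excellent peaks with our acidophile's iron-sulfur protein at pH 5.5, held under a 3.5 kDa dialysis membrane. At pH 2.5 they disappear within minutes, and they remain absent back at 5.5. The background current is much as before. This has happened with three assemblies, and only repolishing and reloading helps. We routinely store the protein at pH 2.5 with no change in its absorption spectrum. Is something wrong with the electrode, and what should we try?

The electrode is probably sound, since it works again after repolishing and reloading. Most likely, the protein unfolds on graphite in acid and leaves a blocking layer. That can happen irreversibly even to an acidophile's protein that is stable in solution at the same pH, without much change in background.

Alternatively, cycling may produce an oxidation state whose cluster is acid-labile, or acid may loosen the membrane seal. Simple protonation of the graphite should have reversed at pH 5.5.

Two checks should help separate these:

- Hold a fresh assembly at pH 2.5 for fifteen minutes at open circuit, then scan at 5.5. If the peaks survive, cycling causes the damage, so use a few fast scans and rest at a potential that maintains the stored oxidation state.
- Reload a failed electrode at pH 5.5 without polishing. Continued silence points to a blocking layer. Recovery suggests that the protein escaped or was damaged, so inspect the membrane and O-ring.

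For a blocking layer, try gold coated overnight in 1 mM mercaptohexanol, which gives a neutral, hydrophilic surface. To stay with graphite, try a didodecyldimethylammonium bromide film, checking at pH 5.5 whether it shifts the midpoint.

If neither works, step down by half a pH unit at a time to find the limit for your chosen surface. Use a fresh assembly for each step, and check that its peak area recovers at pH 5.5 before trusting the midpoint. Obtain the pH 2.5 potential by a mediated spectroscopic titration.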